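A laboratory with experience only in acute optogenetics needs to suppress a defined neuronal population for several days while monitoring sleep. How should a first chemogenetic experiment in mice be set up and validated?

A good first choice is Cre-dependent hM4Di with ligand in the drinking water, which needs only one virus and avoids injections that disturb sleep. Pilot it in three or four mice, because inhibition that works acutely can fade over days.

- Inject AAV-hSyn-DIO-hM4Di-mCherry bilaterally into the appropriate Cre line, starting around 100 to 200 nl per side at 2 to 5 × 10¹² genomes/ml. Give control littermates an mCherry-only virus.
- Implant EEG and EMG electrodes, allow three to four weeks for expression, and habituate to the cable and handling for a week.
- Establish an acute response with CNO at 1 to 3 mg/kg or deschloroclozapine at 0.1 mg/kg i.p.
- For sustained dosing, start CNO at about 5 mg/kg/day, or roughly 0.03 mg/ml for a 25 g mouse drinking 4 ml. Protect it from light, and replace and weigh bottles daily at dark onset.
- Record two baseline days, three treatment days and at least three recovery days. Counterbalance ligand and vehicle a week or more apart in both groups, since CNO and other DREADD ligands can alter sleep themselves.

Eight to twelve mice per group, including both sexes, is a reasonable starting estimate, to be refined by a power calculation. Choose the primary outcome beforehand, score blind, and test whether the ligand's effect differs between groups.

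Validation should show that the right cells express the receptor and that they stay suppressed. Map expression in every mouse using preset exclusion criteria, and confirm inhibition in slices. Ideally, use unit recordings or photometry on the first and last treatment days, because sleep pressure can restore sleep even while inhibition persists. Fos is useful only if the cells normally express it at that time.

Mice drink little during the light phase, so check for daytime loss of effect and use an osmotic minipump if necessary. If hM4Di inhibits poorly, GluCl with ivermectin gives days of suppression per injection, but requires two subunits and washes out slowly. Start ivermectin at 5 mg/kg i.p., since 10 mg/kg can itself reduce sleep and 2.5 mg/kg may be too little. Confirm that your dose silences the cells and spares sleep in controls given only the beta subunit.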